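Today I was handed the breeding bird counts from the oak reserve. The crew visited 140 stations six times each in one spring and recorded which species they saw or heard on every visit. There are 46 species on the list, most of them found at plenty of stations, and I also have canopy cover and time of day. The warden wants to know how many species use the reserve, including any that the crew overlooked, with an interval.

The raw count ignores detection, so I will fit a data-augmented multispecies occupancy model in JAGS. I append all-zero species, give every species an inclusion indicator w, model site occupancy as z ~ Bernoulli(wψ), and sum w to get richness N.

My instinct says that data this good will converge easily. In fact, with a Beta(0.001, 1) inclusion prior, the worst R-hat for N, above 1.5 or even infinite, comes when almost nothing was missed, because the indicators mix very slowly. Possibly this is because w can switch only while its species occupies no station, though that explanation is untested.

So completeness comes first. From a pilot fit I will draw occupancy ψ and detection p from the community distributions and average the chance of missing a species, [1 − ψ(1 − (1 − p)^6)]^140.

If that is near zero, as I expect, I cannot count on longer runs. I will diagnose the hyperparameters separately, plot N for each chain, and start the added indicators all off, all on and at random. Chains sitting at 46 could pass for precision, so persistent sticking goes in the report. If it exceeds about 15–20%, mixing should be easier, but N will be wide and often inflated, and will tell me only that birds may have been missed.

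I will keep the beta prior and give the logit-scale community means normal priors with standard deviation 2.25, since very wide normals and uniform inclusion invite huge upper limits. I will add rows until under 1% of draws fall in the top tenth of the range from the smallest sampled N to the ceiling, or cap N at the regional pool.

Then I will compare priors and covariates, since omitting canopy could give a precise underestimate. I must also inspect the low end of detectability: too heavy a tail inflates N, and too light a tail deflates it. Nothing rules out nearly undetectable birds. If the warden can do without N, a fixed species list will run faster.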